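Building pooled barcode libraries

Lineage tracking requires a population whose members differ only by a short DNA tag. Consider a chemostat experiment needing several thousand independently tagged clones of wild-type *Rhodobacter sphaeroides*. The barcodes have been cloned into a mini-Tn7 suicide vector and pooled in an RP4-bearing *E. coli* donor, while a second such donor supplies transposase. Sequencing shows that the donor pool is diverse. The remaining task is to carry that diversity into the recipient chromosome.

Library diversity cannot exceed the number of independent integrants, and mating these three strains may produce none. Include a counterselectable strain with an RP4 helper plasmid, which improves recovery even when donors encode their own transfer machinery. For library-scale yields, also establish constitutive tnsABCD on a replicating pBBR1 plasmid in the recipient before delivering the barcodes. The gain is substantial, probably because transposase no longer depends on fleeting expression. Afterward, withdraw plasmid selection and retain clones that lose its marker. Supporting data are sparse, so measure integrants per viable recipient in a pilot before scaling up.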